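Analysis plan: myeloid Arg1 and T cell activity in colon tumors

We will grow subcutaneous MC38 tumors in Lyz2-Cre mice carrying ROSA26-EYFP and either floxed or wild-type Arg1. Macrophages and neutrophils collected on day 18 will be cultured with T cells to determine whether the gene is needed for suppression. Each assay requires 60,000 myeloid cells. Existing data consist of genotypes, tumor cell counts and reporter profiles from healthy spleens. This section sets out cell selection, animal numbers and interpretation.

Establish how well each population is targeted within the tumors before sizing the study or interpreting suppression. Reporter labeling there can be far below healthy spleen levels, even with homozygous Cre. Spleen-based planning could leave us with a quarter to a third of the expected neutrophils, and undeleted cells in a bulk preparation could conceal a real effect.

1. Treat mammary tumor values as a warning only. These are roughly 0.2 for neutrophils and 0.5 for monocytes, macrophages and CD11b+ dendritic cells. They reflect one model with one reporter, and other groups' findings are mixed, so we must check MC38 directly.
2. Pilot both genotypes on day 18. Draw surface-marker gates first, then determine the EYFP-positive proportion in each, using Cre-negative tumor-bearing mice to define background.
3. Process lung and blood alongside each tumor. Lung neutrophils may show higher labeling. If almost all alveolar macrophages are positive, the driver and reporter are functional even when the tumor signal is sparse.
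4. Multiply live target cells per mouse by the measured labeled fraction and by sort recovery. Divide 60,000 by the product and round up to obtain mice per assay, separately for each population and genotype.
5. Assay genomic recombination in sorted EYFP-positive and EYFP-negative cells. A recombined reporter in negative cells indicates weak fluorescence, whereas an intact stop cassette indicates absent recombination. Assay Arg1 independently, since it may recombine at a different rate.
6. Make the primary comparison between reporter-positive mutant and control cells, matched for Cre and reporter copy number. For descriptions of the whole neutrophil population, sort on surface markers alone, because the labeled subset may be atypical.
7. If a sparsely labeled population expands or shrinks in mutants, consider an effect passed on from better-targeted cells. Test this by depletion or adoptive transfer before calling the change cell-intrinsic.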